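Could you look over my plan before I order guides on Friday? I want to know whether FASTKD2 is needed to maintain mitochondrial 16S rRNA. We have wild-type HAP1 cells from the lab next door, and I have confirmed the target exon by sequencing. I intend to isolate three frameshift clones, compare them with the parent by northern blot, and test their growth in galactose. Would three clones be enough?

Hold the order, because wild-type HAP1 can lack FASTKD2. Laboratories differ on this, so test your stock. Deleting a silent gene would make it look dispensable in any number of clones, and deleting a relative would leave two members missing.

Assay all six FASTK members by RT-PCR and immunoblot, using lysate and enriched mitochondria with a mitochondrial loading control. Include expressing cells, such as 143B for FASTKD2. If only the control shows FASTKD2, switch to that line. After editing, blot the family again, since losing one member can lower or raise another.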